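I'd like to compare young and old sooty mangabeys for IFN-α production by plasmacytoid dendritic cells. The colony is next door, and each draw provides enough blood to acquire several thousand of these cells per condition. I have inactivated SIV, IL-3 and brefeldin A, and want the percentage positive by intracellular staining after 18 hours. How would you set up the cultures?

Best answer: People usually fret about how rare these cells are, but several thousand is plenty.

Think instead about judging a stimulated process once, long after it starts. Anything short-lived may be over. In some browning bacterial cultures, the pigment's precursor has almost gone by the time the broth is dark, probably oxidised, so late analysis overlooks it.

Your disappearing substance is interferon secreted before the block. Block late and both groups could sit near background, hiding any age effect.

Mangabey induction is well under way at 2 hours and tails off sooner than in rhesus macaques. Isolate cells straight away, since a few hours' wait reportedly blunts them. Give them 30 minutes with 1 ng/mL IL-3, add inactivated virus at 3 µg/mL, and add brefeldin A at 10 µg/mL 2 hours later. Harvest at 18 hours.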